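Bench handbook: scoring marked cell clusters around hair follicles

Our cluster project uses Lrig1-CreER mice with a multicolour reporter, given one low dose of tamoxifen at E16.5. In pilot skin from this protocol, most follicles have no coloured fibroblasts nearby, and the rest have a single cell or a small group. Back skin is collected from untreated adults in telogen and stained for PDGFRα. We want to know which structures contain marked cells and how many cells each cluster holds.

Most people would begin by searching the arrector pili and dermal papillae, expecting little or nothing in the reticular dermis. That is the right approach here. The expectation fails when recombination is efficient, because label then extends to many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Our pilot leaves most follicles unmarked, so induction is sparse and routine scoring applies.

1. Confirm that each litter resembles the pilot. It is the observed scarcity of label that justifies this procedure, since a low dose does not guarantee it.

2. Survey the full skin thickness once, then image arrector pili and dermal papillae closely. These are where sparse induction mainly leaves its mark.

3. Record the colour, position and cell number of each cluster. Follow it through the image stack so that it is counted only once.

4. For every mouse, divide coloured PDGFRα+ cells by total PDGFRα+ cells within each compartment. Keep sheath cells apart from fibroblasts between follicles, and adipocytes apart from stroma, because they are different populations. Expect reticular values near zero.

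5. Examine uninduced animals of the same genotype. When true clusters are rare, even slight leakiness matters.

6. Log any isolated deep cell and keep the animal. Use Sca1 if the cell needs identifying, since Dlk1 protein is absent in adults and CD26 is no longer specific to papillary cells.

7. Verify telogen from follicle shape. Follicle anatomy and current Lrig1 expression both change through the hair cycle.

8. Report cluster sizes by structure and animal. This description makes no claim about lineage separation or treatment, so it needs neither a Dlk1-CreER cohort nor a vehicle comparison.

9. Repeat the pilot if the reporter, dose or collection age changes. The relationship between dose and labelled territory is poorly mapped, so your own reticular counts are the best check.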